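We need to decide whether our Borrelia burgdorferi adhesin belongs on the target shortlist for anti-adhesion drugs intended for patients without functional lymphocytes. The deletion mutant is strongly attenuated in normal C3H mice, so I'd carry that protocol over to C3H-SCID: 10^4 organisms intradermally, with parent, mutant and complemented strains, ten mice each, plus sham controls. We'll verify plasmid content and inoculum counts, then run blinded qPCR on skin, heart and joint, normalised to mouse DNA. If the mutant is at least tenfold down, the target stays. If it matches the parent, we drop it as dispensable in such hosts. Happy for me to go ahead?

Ten thousand organisms is a large inoculum for this pathogen. An infectious parent strain typically establishes itself from tens to hundreds of needle-injected spirochetes, so the dose is around a hundredfold above what is needed. A mutant that had lost 99 percent of its ability to establish infection could still infect many of the mice.

What happens to those survivors? With a doubling time of roughly eight to twelve hours, a hundredfold deficit is about seven doublings, or three days of unrestricted growth. Tissue burdens eventually level off, so over several weeks the parent can reach its ceiling while the mutant catches up. In normal C3H mice, antibodies arrive within a week or two and can suppress a lagging population, preserving or enlarging the gap. SCID mice lack that deadline. Innate defences remain, and an adhesin needed for continued tissue residence could still show a deficit, but equal late burdens could also conceal a substantial role in establishment or spread. The strong attenuation in normal mice therefore doesn't show that this protocol will be equally sensitive in SCID mice.

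The other risks look well covered. Plasmid verification and complementation address unrelated genetic defects, inoculum counts exclude unequal dosing, and normalisation and shams handle tissue input and contamination. Ten mice per strain should resolve a tenfold difference. None of those controls, however, can recover a difference that has vanished before sampling.

So I would trust a reduction that complementation rescues, but a match would not justify dropping the target. A lower dose tests whether excess organisms hide an establishment defect, while earlier sampling tests whether time hides slower spread.

I would go ahead only after adding a dose near 100 organisms for all three strains and an early harvest at about seven to ten days, alongside the original endpoint. Keep the target if the mutant infects clearly fewer mice or is tenfold down at either time, with rescue by complementation, recognising that an early-only defect mainly supports prophylaxis. Drop it if it matches the parent at the limiting dose and the early harvest as well.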